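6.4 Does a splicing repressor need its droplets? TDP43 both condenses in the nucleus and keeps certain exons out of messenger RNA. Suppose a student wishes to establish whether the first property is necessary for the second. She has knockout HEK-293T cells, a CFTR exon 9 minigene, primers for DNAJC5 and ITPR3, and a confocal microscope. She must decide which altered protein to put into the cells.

A useful mutant removes condensation while disturbing little else. Replacing every aromatic around TDP43's conserved helix fails this standard. It reduces minigene skipping nearly as much as deleting the C-terminal domain, at least partly because two tryptophans have a splicing role separate from droplet formation. Substituting serine for the phenylalanines alone prevents visible condensation and leaves splicing largely intact.

The two properties are measured with different constructs. For condensation, GFP takes the place of the RNA recognition motifs, and droplets are scored against nuclear fluorescence 24 hours after transfection. For splicing, the full-length mutant is compared with wild type and a C-terminal deletion in knockout cells at matched expression.

Endogenous exons need their own RT-PCR, in stable lines holding 2–4 µM nuclear TDP43, because even all-aromatic mutants keep substantial activity on them. With the phenylalanine mutant, expect a slight minigene deficit and near-normal cryptic exon skipping. This shows that bulk condensation is dispensable, without excluding submicroscopic assemblies.

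The student should therefore mutate the phenylalanines, retain the tryptophans, tyrosine and helix, and assay DNAJC5 and ITPR3 together with her minigene.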